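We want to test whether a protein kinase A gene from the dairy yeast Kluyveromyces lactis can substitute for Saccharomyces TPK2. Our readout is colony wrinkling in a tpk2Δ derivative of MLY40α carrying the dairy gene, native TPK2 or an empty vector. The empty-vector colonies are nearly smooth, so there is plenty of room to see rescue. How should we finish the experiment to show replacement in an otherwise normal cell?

Change the host first. MLY40α carries the RIM15 stop allele 1216G>T, which is nearly invisible alone but makes the mild tpk2Δ and mga1Δ phenotypes severe. Even with your controls, you are measuring rescue of a double mutant.

Sequence RIM15 in MLY41a to confirm that it is intact, delete TPK2 there, and compare all three plasmids in that host. Keep every control MATa, because MATα separately reduces complexity a little in this lineage. The defect may become too faint to score. If so, report your original assay explicitly as complementation in a rim15 background.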